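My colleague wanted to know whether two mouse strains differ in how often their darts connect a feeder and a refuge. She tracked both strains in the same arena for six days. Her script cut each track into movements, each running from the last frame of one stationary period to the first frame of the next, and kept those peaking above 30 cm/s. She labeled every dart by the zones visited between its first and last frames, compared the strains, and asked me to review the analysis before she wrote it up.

Zone labels can mislead when a bout starts and ends at the crossings of a high speed threshold. The slower departure and arrival are then cut off, and a trip between two places can look like activity at one. Such bouts need relabeling with about a second of track added on either side.

Her darts, however, run from one standstill to the next. The 30 cm/s criterion decides which movements are kept and trims nothing from them. Each dart already contains its origin and destination, so her labels are right as they stand. Adding time would contribute only rest or part of a separate movement. I told her to go ahead with the usual steps.

1. Keep the existing boundaries, and calculate counts, speeds and durations within them.

2. Give each dart one label from all of its frames: refuge, feeder, both or neither. A dart that touches the refuge and open floor counts as refuge.

3. Fit one multilevel multinomial model, log[P(category)/P(neither)] = strain × day + a mouse-specific intercept and day slope. The mouse terms are needed because darts from the same animal are not independent.

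4. Convert the fit to predicted probabilities for each strain and day, and report the strain differences with uncertainty intervals. Raw coefficients are relative to "neither" and can give a false impression if one strain seldom produces that category.

5. Present the probability of "both" as the share of darts connecting feeder and refuge, alongside the dart counts. For any statement about retreating to the refuge, split those darts by which zone was visited first.

Both strains used the same arena, so the distance between zones and their sizes cannot account for a difference. Her methods section should state how movements were delimited, and she can interpret the labels directly as the routes of the mice's fast movements.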